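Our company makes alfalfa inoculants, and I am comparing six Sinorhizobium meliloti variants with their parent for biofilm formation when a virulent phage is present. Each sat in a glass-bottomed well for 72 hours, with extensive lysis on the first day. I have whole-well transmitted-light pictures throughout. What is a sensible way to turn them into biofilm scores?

First learn what cells without matrix look like in this assay. Run a mutant deleted for matrix synthesis beside your variants for 72 hours, both infected and uninfected. Lysis can drive such cells into big aggregates, so a simple darkness threshold may reward your poorest producers. Whether rhizobia do this is uncertain, and those wells will tell you.

If aggregates appear and exceed mature parental colonies in size, place an area cutoff between them. Exclude larger objects from every well and total the inverted intensity of those left. Without that size gap, use a matrix stain.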